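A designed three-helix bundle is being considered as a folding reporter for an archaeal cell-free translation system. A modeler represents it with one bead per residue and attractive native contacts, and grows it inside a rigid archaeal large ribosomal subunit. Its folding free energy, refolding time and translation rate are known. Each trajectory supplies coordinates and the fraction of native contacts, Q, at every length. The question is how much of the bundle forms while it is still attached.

Start with how Q arises. A native contact is counted whenever its two beads are close enough, whether attraction or packing put them there. Q therefore depends on stability, folding time and local density.

Stability is fixed by fitting the contact energy to the experimental folding free energy. Stronger contacts are no safe shortcut, because they can trap partly folded chains in the tunnel.

Folding time enters through its ratio to the addition interval, Δt. Making that ratio equal in model and experiment gives a starting value:

Δt = real time per residue × (simulated refolding time / experimental refolding time).

Density brings in another clock. Beads enter at a rate of 1/Δt and must move outward to make room. If clearing the tunnel takes a time T, about T/Δt beads arrive meanwhile. When that number is very large, beads can accumulate and gain contacts. Shortening Δt can thus raise Q, although folding kinetics alone would predict a fall or no change. Nothing in this argument requires the bundle to fold before release.

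Estimate T by timing escape after release, and distrust any Δt far below it. This is only a rough guide, and the threshold probably depends on friction and tunnel geometry.

The decisive test follows from the argument: if the chain has time to relax, extra time should change nothing. Run 30 to 50 independent trajectories each at Δt and 10Δt. At every length, compare mean Q using the standard error of the difference, √(SE₁² + SE₂²). Use the shortest interval that matches its slower profile, and retest before any speedup.

If faster growth gives higher Q, slow down. Crowding is an inferred explanation with sparse support, and only in simulations, so check its predictions. More beads should occupy the tunnel at equal length, pausing should remove the excess contacts, and the excess should vanish without the ribosome.

Finally, low Q could still mean too little folding time. Create partly folded states in the tunnel with strengthened contacts, then return to the fitted energy. Rapid melting indicates that the structure is unstable there.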